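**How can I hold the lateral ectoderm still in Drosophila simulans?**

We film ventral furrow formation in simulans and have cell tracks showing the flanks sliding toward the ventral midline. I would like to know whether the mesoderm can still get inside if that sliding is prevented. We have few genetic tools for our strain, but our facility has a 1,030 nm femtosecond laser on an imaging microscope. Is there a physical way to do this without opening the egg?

**Best answer**

Yes, you can cauterize the epithelium onto the vitelline membrane, which stays put. Whether the attachment lasts depends on where you focus.

In melanogaster, exposures at the boundary between cells and membrane hold throughout invagination. The apical cytoplasm is a tempting target, but exposures only 2–5 μm beneath the tissue surface give an attachment that resists for a while and then lets go. Presumably the deeper spot fuses tissue to membrane less well. This is practical experience without measured failure rates, so test both depths in simulans and recalibrate the dose.

1. Begin at 1,030 nm and 50 MHz, filling the back aperture of a 1.1 NA water objective. Try about 200 mW at that aperture and 40 ms per exposure, which is gentler and longer than for ablation.
2. Bring the focus to the apical surface, as near the membrane as you can.
3. Lay a row parallel to the anterior–posterior axis, refocusing as the egg curves. Allow 12–20 seconds for 150 μm.
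4. Repeat on the other flank. Place both rows ventrolaterally or mid-laterally, because rows within about 45° of the dorsal midline generally permit internalization.
5. Film for the entire period of invagination and draw a kymograph across each row.
6. Inspect each side for resumed ventral movement. Count a row as fixed only up to that moment, and correct the depth first if rows keep slipping.

Don't accept a short movie as proof. The flanks hardly move during early furrowing anyway, so a weak attachment looks fine. If it later fails and the mesoderm goes in, you could wrongly decide that sliding is dispensable. Even well-placed rows can tear, so check every embryo.

If simulans behaves like melanogaster, two intact rows should leave apical constriction working while blocking internalization.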